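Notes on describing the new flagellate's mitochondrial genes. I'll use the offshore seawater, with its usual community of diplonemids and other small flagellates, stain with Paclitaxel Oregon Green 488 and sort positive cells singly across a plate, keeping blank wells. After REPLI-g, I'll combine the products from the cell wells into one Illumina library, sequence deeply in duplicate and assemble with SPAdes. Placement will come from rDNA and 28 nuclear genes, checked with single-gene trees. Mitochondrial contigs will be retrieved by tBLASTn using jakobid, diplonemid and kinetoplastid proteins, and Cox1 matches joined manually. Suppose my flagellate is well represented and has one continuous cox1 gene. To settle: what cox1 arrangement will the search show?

The main question is whose DNA enters the library. Fluorescent paclitaxel binds microtubules, so it will not distinguish the new flagellate from diplonemids and other protists. Cells are sorted singly, but pooling their products discards that separation. Blank wells cannot reveal this, because the unwanted cells are legitimate sorting events.

Only a little diplonemid material would be needed to matter. Diplonemids carry unusually abundant mitochondrial DNA on small circles, which REPLI-g amplifies efficiently, and their cox1 is split into modules joined at the RNA level. One such cell could contribute well-covered fragments that the chosen queries would retrieve. Clean nuclear gene trees would not establish who owns those contigs, and duplicate sequencing would reproduce the mixture.

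The search will most likely show the flagellate's continuous cox1 alongside short diplonemid cox1 pieces on separate contigs, and probably other flagellates' copies. Joining matches manually could create a chimera or wrongly suggest a fragmented gene. Each well should be identified by rDNA and sequenced as its own indexed library, with cox1 assigned only when it recurs with the target's nuclear markers.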